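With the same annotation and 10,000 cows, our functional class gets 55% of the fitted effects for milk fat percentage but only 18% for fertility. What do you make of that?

Architecture probably differs, but power could explain much of that gap. Fat percentage is highly heritable, with large loci such as DGAT1 and MGST1 that annotations capture well. Fertility is very polygenic, with heritability often below 0.05, so 10,000 cows say little about where its effects lie. Even effects truly inside your class can then be assigned to linked SNPs in the larger remainder. A mammary-based annotation would widen the gap.

Compare both figures with the class's share of variants, since 18% could still be enrichment, and look at variance explained with credible intervals. Leakage varies greatly, so simulate traits on your genotypes at both heritabilities, with identical causal variants all inside the class. If a similar gap appears, yours needn't reflect biology. Then refit fat percentage with DGAT1 as a covariate, and fertility with permuted phenotypes. If permutation also gives about 18%, you need more information, ideally daughter-proven bulls, before trying reproductive tissue annotations.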